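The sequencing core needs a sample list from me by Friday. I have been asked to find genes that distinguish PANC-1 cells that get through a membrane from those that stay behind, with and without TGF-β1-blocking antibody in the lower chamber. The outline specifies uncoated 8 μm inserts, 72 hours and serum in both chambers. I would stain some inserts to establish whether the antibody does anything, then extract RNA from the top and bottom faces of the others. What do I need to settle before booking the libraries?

I need to settle where the cells that cross will be. Under these conditions PANC-1 cells pass through and drop into the lower well, so RNA from the underside represents only those still hanging on. TGF-β1 blockade raises the number of carcinoma cells on the floor, and the underside count can stay flat meanwhile. I could wrongly drop the antibody arm, or sequence a different share of the crossed population in each group.

So I will keep the lower plates from my counting wells. I will remove the medium, fix the floors with 70% ethanol, wash twice with PBS and count eight random fields at 100×. Floor and underside counts will go side by side for control and antibody across three independent experiments.

I will not label the floor sample "weakly anchored", since extra crossing, survival or growth may also contribute to it. Its name will simply say where it came from.

Friday's list will have three fractions per condition, collected from parallel unfixed wells: upper face, underside and well floor.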